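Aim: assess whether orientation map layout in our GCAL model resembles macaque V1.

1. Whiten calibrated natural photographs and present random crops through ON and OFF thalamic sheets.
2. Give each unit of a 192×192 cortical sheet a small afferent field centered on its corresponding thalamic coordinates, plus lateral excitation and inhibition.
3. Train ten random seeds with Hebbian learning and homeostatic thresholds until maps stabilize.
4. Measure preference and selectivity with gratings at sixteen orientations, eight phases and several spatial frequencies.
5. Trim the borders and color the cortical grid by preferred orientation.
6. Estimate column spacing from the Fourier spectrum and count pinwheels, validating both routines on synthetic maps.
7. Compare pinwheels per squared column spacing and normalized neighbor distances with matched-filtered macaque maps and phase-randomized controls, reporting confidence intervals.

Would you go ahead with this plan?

Whether this comparison works depends first on how column spacing compares with the grid and the sheet. If spacing is roughly 15 to 30 units and trimming leaves about 150 units per side, each map contains roughly 25 to 100 squared spacings. At about three pinwheels per squared spacing, that gives 75 to 300 pinwheels per seed, and around a thousand or more overall. Typical neighbors would lie several units apart, so neither resolution nor pinwheel number looks limiting.

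Spacing error matters more, because density depends on its square: a 5% error becomes about 10%. With only five to ten cycles across a map, the Fourier peak is coarsely sampled. However, validation on synthetic maps should expose such bias, and matched filtering addresses the risk that smoothing removes close pinwheel pairs unequally from model and animal data.

Stimulus sampling also looks adequate. Sixteen orientations give steps of about 11 degrees, finer than tuning widths of a few tens of degrees, while eight phases and several frequencies keep phase-sensitive units from being misread. Hebbian growth could saturate or let a few units dominate, but GCAL's weight normalization, gain control and homeostatic thresholds oppose this, and training continues until the maps stabilize.

Coloring the grid would mislead if unit positions were arbitrary. Here they are meaningful, because afferent fields are retinotopic and lateral interactions operate across the same sheet. Photographs may overrepresent cardinal orientations, but any resulting bias is a property of the trained model being assessed.

Finally, random maps with a narrow spectrum can also give pinwheel densities near three, so density alone would be weak evidence. The neighbor distances and phase-randomized controls test whether any agreement goes beyond what the spectrum already implies.

None of these risks appears large enough to justify a change. The plan should go ahead as written, with fairly high confidence that it will give a fair test of resemblance on these layout measures.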